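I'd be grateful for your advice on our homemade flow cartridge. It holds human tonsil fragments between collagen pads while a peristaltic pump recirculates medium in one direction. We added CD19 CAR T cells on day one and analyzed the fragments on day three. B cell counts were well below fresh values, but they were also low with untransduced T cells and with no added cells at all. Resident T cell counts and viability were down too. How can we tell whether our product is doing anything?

Counts like these arise when flowing medium carries lymphocytes out of tissue mounted in porous collagen. The cells are probably only loosely attached, and viability declines as well. Every arm is affected, which can bury a real CAR effect. Look for the missing cells in your reservoir.

The main repair is to replace the pads with 0.5% agarose. Trim four fragments to 3 mm cubes for each cartridge, saving similar ones for same-day measurements. Pipette 300 µL of the agarose over them at 40 °C. When it has set, secure it where the pads were, check that medium can still pass, and load 10 mL.

Keep the medium moving. The established schedule moves 3 mL back and forth at 1 mL/min with five-second stops, so use that if your pump reverses. Otherwise, start your loop at the same rate. The supporting evidence is modest and comes from different hardware, so split one tonsil between pads and gel first. For each, divide the cells in the tissue by those in tissue and medium combined to get retention.

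After a day of flow, put CFSE-labeled T cells into the reservoir and leave the gel alone. Its pores ought to keep them out, yet a few reach the tissue by an unknown route and measurably reduce B cells. For one effector per target, multiply your measured tissue cell total by the B cell fraction. Ten million cells at 45% would call for 4.5 million. Dose the untransduced cartridge equally.

Stop 48 hours later, since tonsil keeps less well than lymph node. Use two cubes for Annexin V/DAPI and subset cytometry, normalizing to the donor's fresh sample. Section the remaining pair to verify entry, as surface-bound cells also appear in cytometry. Your product is working if live B cells fall below the untransduced control, even when labeled cells are scarce.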